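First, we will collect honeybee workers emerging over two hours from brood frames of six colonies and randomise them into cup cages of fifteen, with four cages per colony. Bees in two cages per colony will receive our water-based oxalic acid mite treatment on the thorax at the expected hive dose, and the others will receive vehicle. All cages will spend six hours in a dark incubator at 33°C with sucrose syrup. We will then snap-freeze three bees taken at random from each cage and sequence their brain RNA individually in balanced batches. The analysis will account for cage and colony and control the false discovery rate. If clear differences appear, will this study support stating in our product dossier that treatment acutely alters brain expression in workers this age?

The proposed claim is that applying this treatment changes brain expression within six hours in newly emerged workers. Could wetting, cooling or handling produce the same result? Each can affect a bee, but the vehicle group is also handled and wetted, then kept in the same incubator. Randomising within colonies and a two-hour emergence window balances ancestry and age as well.

What about acidity? Oxalic acid solution is much more acidic than its vehicle, so it might irritate the cuticle, provoke grooming, be swallowed or change syrup intake. Any of these could alter the brain without oxalate reaching it. Would that make the statement false? No, because each follows from applying the product, and the wording claims neither direct action on neurons nor harm.

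Could shared cages create a spurious difference? Cage mates influence each other, so the 72 brains are not 72 independent tests. There are, however, 24 cages, twelve per arm, with both arms represented twice in every colony. Accounting for cage and colony judges treatment against the appropriate variation. Balanced batches keep processing from tracking treatment, and false discovery control deals with testing thousands of genes. Limited power might hide small changes, but that would not undermine clear ones.

Might the sampled bees be a selected group? If treatment killed many, I would be comparing hardy survivors with ordinary controls. At a dose intended for use on live colonies, and after only six hours with food and warmth, substantial mortality is unlikely. Drawing three at random also avoids favouring the sluggish bees that are easiest to catch, while snap-freezing leaves little time for collection to change transcription in either group.

Yes, I am confident that clear differences would support the dossier statement that treatment acutely alters brain gene expression in workers of this age, at the dose and under the conditions tested. The comparison matches the claim, and the study should go ahead as planned.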